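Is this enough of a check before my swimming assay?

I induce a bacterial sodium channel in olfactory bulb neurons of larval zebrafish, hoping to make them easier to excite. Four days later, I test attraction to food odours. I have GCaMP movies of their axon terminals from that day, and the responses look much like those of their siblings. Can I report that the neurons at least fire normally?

**Best answer:** Terminal imaging is the customary check, but after days of channel expression, axonal and dendritic calcium can look normal in neurons that barely fire. That is known from NaChBac in fly Kenyon cells, so test whether it applies to your fish.

Patch cell bodies on day four, inject increasing currents, and count only fast, narrow spikes. Compare with identically induced siblings lacking the channel. Fewer spikes at equal current means suppression. If you cannot patch, image the cell bodies and average ΔF/F over all of them, including silent ones.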